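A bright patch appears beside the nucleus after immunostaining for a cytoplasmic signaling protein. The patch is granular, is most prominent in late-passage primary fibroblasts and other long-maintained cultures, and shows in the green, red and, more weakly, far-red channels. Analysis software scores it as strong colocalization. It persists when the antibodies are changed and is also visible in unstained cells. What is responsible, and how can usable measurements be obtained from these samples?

This is almost certainly lipofuscin, the oxidized protein and lipid that accumulates in the lysosomes of aging or slowly dividing cells. Lysosomes cluster beside the nucleus, and lipofuscin fluoresces so broadly that the same granules appear in several channels and are scored as colocalization.

The most direct fix is to quench it. After the secondary antibody washes, apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse thoroughly in PBS and use an aqueous mountant. Avoid detergent afterward, as it strips the dye. Sudan Black can add red and far-red background, so TrueBlack is usually better if you need those channels. Either can dim real staining, so first compare stained and unstained coverslips with and without treatment. Borohydride and glycine target aldehyde background and will do little here.

If quenching costs too much signal, try 1 to 5 mM copper sulfate in 50 mM ammonium acetate at pH 5 for 10 to 60 minutes, or photobleach the fixed cells under a bright white LED for several hours, kept cold, before staining. Spectral unmixing against unstained cells or lifetime imaging also works if your microscope supports it. Put your weakest target in far-red, where the interference is lowest.

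For measurement, record a spare channel containing no dye, such as 488 nm excitation with emission around 600 nm if your labels allow. Use it to mask the granules, expand the mask by a couple of pixels, and exclude those pixels from every channel before calculating colocalization per cell. Apply the same rule to all conditions and report the area excluded. Existing images may be salvaged by excluding the patch, but they cannot tell you whether your protein is also inside it.

Match passage number and time in culture between groups, and include unstained cells for each treatment, since stress and senescence increase lipofuscin. The measurements are usable once those controls, processed identically, yield essentially no detected objects.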